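An exosome add-back assay tests whether vesicles released by one cell population help another to migrate. It first reduces the recipients' own vesicle release, because that supply possibly saturates the response and makes simple addition look useless. In general, an input is hard to detect where it is already plentiful.

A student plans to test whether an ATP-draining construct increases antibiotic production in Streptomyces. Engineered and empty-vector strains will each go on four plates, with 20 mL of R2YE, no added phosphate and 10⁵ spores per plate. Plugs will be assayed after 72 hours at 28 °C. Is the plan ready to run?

Look for an input that the control could generate itself, since that narrows any difference.

| Migration assay | Plate assay |
|---|---|
| Donor vesicles | Engineered energy shortage |
| Recipients' own vesicles | Probable starvation from crowding |
| Reducing secretion | Plating fewer spores |

As written, the plan could miss a real effect, because a dense lawn can induce antibiotics in the control. Change the inoculum to about 10³ spores, spreading 100 µL of 10⁴ viable spores per mL. Laboratories report conflicting results, so keep plates at 10⁴ and 10⁵ to check where this control becomes active. Treat equal zones as inconclusive until extracts have been compared by LC-MS.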